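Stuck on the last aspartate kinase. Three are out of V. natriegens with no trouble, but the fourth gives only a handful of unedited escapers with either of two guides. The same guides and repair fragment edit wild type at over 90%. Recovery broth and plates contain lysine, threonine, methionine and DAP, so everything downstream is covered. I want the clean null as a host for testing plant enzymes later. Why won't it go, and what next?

My best bet is that the null dies despite the supplements. This deletion removes its last route to DAP for the cell wall, and added DAP doesn't seem to rescue V. natriegens, possibly because it enters poorly. Another editing method or further supplements such as ectoine are unlikely to help.

- Complement first. Insert a tightly regulated inducible kinase lacking the guide targets and deletion homology arms, then delete the fourth gene while inducing. Confirm by PCR from outside the arms.
- The triple mutant may instead have lost competence. Test an unrelated edit alongside, and reintroduce fresh editing plasmid if that fails.
- Once you have the deletion, test rescue by withdrawing inducer with and without DAP containing the meso isomer (try 1 mM and higher), keeping lysine, threonine and methionine present. Growth without DAP suggests leaky expression or another kinase.

Should growth persist only with DAP, try removing the cassette for your clean null, supplementing the transformation mixture too. More likely, you'll need to swap each plant gene directly for that cassette. Include a known active kinase as a control, since inactive enzymes should give no true replacements.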